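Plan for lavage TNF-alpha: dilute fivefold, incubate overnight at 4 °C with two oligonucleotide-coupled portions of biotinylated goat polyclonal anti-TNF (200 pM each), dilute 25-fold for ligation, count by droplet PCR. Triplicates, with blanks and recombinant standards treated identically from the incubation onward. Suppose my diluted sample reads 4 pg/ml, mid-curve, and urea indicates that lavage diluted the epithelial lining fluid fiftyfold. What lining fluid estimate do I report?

The first thing to sort out is which dilutions your curve already covers. The standards go through the 25-fold ligation dilution with your samples, so that factor cancels. They don't go through the initial fivefold dilution or the fiftyfold dilution during lavage, so you need to restore both.

With a polyclonal antibody, I would consider whether other cytokines could contribute signal. Here a count requires two probes to bind the same molecule or complex and stay together through dilution, which strongly disfavours weak cross-reactions. Your probes are also at only 200 pM, so an unrelated protein binding with, say, 100 nM affinity would have roughly 0.2% occupancy at one site and only a few parts per million at two. It would need to be many thousands of times more abundant than TNF and carry two cross-reactive sites to matter, which is unlikely. Meanwhile, 4 pg/ml is only about 0.08 pM of TNF trimer, so the probes are in ample excess, and the blanks account for chance ligation.

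The softer number is the urea factor. Urea diffuses into the lavage while the fluid sits in the lung, making the dilution look smaller than it was and biasing your estimate downward. This can be substantial with prolonged lavage, but nothing you describe points to that or justifies an extra correction. State the dwell time with the method.

Your 4 pg/ml multiplied by five gives 20 pg/ml in the recovered lavage, and multiplying by fifty gives 1,000 pg/ml. Report approximately 1 ng/ml of immunoreactive TNF-alpha in epithelial lining fluid, described as a urea-corrected estimate.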